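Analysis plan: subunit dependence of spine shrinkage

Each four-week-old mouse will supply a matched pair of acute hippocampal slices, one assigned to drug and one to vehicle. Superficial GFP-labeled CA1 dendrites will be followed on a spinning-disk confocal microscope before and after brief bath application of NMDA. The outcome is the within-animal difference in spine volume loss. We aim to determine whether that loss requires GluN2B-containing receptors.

The drug will be 2 µM conantokin-G, a competitive antagonist at the GluN2B glutamate site, applied from 40 minutes before recording until imaging ends. We will compare baseline-normalized volumes within each mouse 50–60 minutes after NMDA. Substantially less shrinkage with the peptide will support GluN2B dependence.

Ro 25-6981 will not decide this question. It reduces ion flow allosterically, whereas shrinkage depends on agonist binding and proceeds without ion flow. Spines therefore still shrink when it halves the receptor current, which would make GluN2B appear unnecessary.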